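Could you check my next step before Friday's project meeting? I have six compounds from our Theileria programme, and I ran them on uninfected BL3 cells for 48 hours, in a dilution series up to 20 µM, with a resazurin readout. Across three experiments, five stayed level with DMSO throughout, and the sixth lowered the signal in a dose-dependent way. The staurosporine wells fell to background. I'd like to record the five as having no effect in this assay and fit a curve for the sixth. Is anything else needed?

Your plan is sound. A flat resazurin result misleads when it comes from infected cells and is taken to mean that the parasite was untouched, since transformed leukocytes can go on growing with a much smaller parasite load. Your BL3 cells are uninfected. You are measuring how bovine cells tolerate the compounds, which is what a viability assay is for, and there is no reason to add parasite staining.

I would finish the analysis this way.

1. Subtract the medium-only blank and express each well as a percentage of the DMSO mean on its own plate.
2. Make the routine checks that DMSO was matched across doses and that your cell density lay within the assay's linear range.
3. Fit a four-parameter logistic curve to the sixth compound for each experiment. Report the CC50 with its spread, provided the response crosses 50%.
4. Record the other five as "no detectable loss of BL3 viability at 48 hours; CC50 above 20 µM."

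You can take that table to Friday's meeting as your toxicity result.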